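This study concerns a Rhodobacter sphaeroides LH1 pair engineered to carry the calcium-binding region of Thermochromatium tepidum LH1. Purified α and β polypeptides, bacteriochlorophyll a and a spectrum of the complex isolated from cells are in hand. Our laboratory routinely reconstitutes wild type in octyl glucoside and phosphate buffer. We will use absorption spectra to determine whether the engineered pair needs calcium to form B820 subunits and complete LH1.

A missing assembly band can reflect the buffer's ionic strength, because marginally stable LH1 polypeptides can lose all detectable calcium-free assembly at about 0.06 M. Our primary comparison will therefore use a buffer near 0.02 M with no added salt. The routine 50 mM phosphate at pH 7.5 is excluded because it contributes about 0.12 M and precipitates calcium. Wild type tolerates that buffer, so it will serve only as a reagent check.

1. We will calculate I = ½Σcz² for every condition from each ion's molar concentration c and charge z, including any chelator.

2. Buffer will contain 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL, giving about pH 8.5 and 0.015 M ionic strength. It will not be back-titrated, as that adds ions.

3. The matched engineered partners will be combined with pigment. We will record spectra while diluting octyl glucoside from 0.9% through 0.75% to about 0.64% to locate the best B820 formation.

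4. Aliquots will receive no addition, 5 mM CaCl₂ or 15 mM NaCl. Either salt adds 0.015 M to the ionic strength. Each aliquot will be scanned, chilled to 4 °C to form LH1, and scanned again.

5. We will repeat the comparison with increasing NaCl. Evidence for the salt effect is limited and its mechanism is unknown, so this pair's tolerance must be measured.

6. Yields will be expressed as B820 and LH1 relative to free pigment. Peak position will be compared separately with that of the complex from cells, because calcium may raise yield without restoring the native wavelength.

7. A secondary comparison will test spirilloxanthin and spheroidene, since the donor's carotenoid may help more when calcium is present.

If the pair assembles without calcium but does better with it, we will report enhancement, stating the fold change and ionic strength. Equal yields will be reported as no detected benefit. If calcium-free bands are absent, we will state only that no assembly was detected under those conditions.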